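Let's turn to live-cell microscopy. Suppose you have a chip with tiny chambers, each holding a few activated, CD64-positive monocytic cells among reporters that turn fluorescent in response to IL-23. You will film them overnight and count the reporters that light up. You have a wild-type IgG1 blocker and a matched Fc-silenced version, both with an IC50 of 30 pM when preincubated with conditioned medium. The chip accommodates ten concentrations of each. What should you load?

Begin by multiplying the silenced antibody's IC50 by ten, and leave the wild type's where it is. Write down 300 pM and 30 pM.

You may want to keep the silenced one at 30 and give the wild type a bonus. But think about what you are filming. A cell releases cytokine for hours, micrometers from a responder. Preincubation gave your antibody time to bind, and now it has to race the receptor. Sitting on the producer's CD64 seems to win back roughly what that race costs. The silenced antibody has no such seat, whether your detector is a camera or a plate reader.

So allow it 150-600 pM, start a hundred times above the upper estimate, at 60 nM, and load ten fourfold dilutions. Count cells when the antibody-free signal peaks, fit both curves through their plateaus, and compare each with its own preincubation curve measured on this microscope.

The evidence behind these numbers is slim, and chamber geometry could change them. To test the anchoring explanation yourselves, block CD64 and see whether the wild type loses its advantage.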